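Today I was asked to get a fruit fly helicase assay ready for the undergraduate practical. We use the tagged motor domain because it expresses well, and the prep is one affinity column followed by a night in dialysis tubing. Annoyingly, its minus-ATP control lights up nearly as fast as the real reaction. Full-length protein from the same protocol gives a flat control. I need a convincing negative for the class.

Ordinarily I would blame a nuclease, but that presumes dialysis removed the cell's nucleotide. A trimmed motor may hang on to it when the full protein doesn't. The evidence for that is slim, so I'll check directly.

I'll compare their buffer-blanked A260/A280 values, expecting roughly 0.6 if clean and nearer 1 if loaded. Then I'll dialyze an aliquot until it levels off and run it beside the original, equally concentrated, with and without ATP. Restored ATP dependence gives me my control. Continued activity without ATP sends me to nucleases or passive melting.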